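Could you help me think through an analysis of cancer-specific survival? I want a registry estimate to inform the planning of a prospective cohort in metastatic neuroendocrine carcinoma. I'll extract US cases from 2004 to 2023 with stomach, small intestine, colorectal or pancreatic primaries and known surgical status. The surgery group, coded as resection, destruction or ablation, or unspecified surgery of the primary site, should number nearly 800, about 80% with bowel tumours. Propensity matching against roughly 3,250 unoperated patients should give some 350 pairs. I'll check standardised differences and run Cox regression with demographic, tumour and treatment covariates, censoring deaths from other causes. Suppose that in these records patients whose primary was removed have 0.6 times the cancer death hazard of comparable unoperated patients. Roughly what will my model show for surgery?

The model responds to the timing of cancer deaths among everyone carrying a surgery code, so ablation and unspecified procedures could dilute the resection signal. With mostly bowel primaries, however, surgery overwhelmingly means resection, and many unspecified operations will be resections too. Even if 10% of the matched surgical group had procedures with no survival association, 0.60 would move only to roughly 0.63. Reaching 0.8 would require more than half, which is implausible.

If resection had no benefit at all, the ratio could still fall below one, because operated patients tend to be fitter and must survive until their operation. That matters for causal interpretation, but the supposed 0.6 already describes the association in these records. Matching fewer than half the operated patients narrows the population represented without necessarily shifting that ratio.

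The model should therefore show a hazard ratio near 0.6. Assuming 500 to 550 cancer deaths among 700 patients, the 95% interval would be roughly 0.5 to 0.7. For planning, this is a registry association, and the prospective cohort should allow for a weaker effect once fitness and surgical timing are accounted for.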